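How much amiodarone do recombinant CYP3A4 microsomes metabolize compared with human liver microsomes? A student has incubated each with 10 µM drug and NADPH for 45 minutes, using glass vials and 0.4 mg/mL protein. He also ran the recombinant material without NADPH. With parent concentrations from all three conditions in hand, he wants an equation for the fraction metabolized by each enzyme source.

First rerun the comparison so that each preparation has its own incubation without NADPH. The algebra shows why.

Let A be starting parent, L the amount lost independently of NADPH, and T the NADPH-dependent turnover. For any preparation:

Parent with NADPH = A − L − T.

Parent without NADPH = A − L.

Within that preparation L cancels, giving:

Percent depletion = 100 × (parent without NADPH − parent with NADPH) / A.

Pairing the recombinant control with the liver reaction instead makes the numerator:

T(liver) + L(liver) − L(recombinant).

With hydrophobic drugs, the two L terms can be tens of percentage points apart despite glass and matched protein. The numerator can thus be large when T(liver) is zero. Evidence on this mismatch is sparse and its cause unsettled, so L must be measured. For now, the student can state liver parent recovery, but the liver fraction metabolized is undetermined, even approximately.

The remaining steps secure each term. To establish A and expose immediate loss, assay time zero against the amount added, reporting measured and nominal concentrations. To characterize L, follow parent at every sampling time and include a microsome-free blank. Avoid plastic and extract uniformly, since losses can survive acetonitrile quenching. To attribute T to CYP3A4, test non-expressing host microsomes with NADPH.

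Because T is a difference, it is unresolved when it lies within replicate scatter. Whenever scatter or L rivals it, measure products using authentic standards:

Percent conversion = 100 × summed background-corrected moles of metabolites / starting moles of parent.

That background includes metabolite already contaminating the substrate. Undetected or adsorbed products make the result a minimum. It should roughly match depletion, with any large shortfall reported as unexplained loss.

Finally, dividing by time gives comparable rates only while product accumulates linearly, so sample early to locate that interval for each source.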